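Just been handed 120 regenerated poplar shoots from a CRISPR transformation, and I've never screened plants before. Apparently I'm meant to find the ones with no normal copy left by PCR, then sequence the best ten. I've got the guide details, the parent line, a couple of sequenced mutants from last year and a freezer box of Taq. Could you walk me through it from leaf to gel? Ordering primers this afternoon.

Use a primer that only fits the unedited site, and look for shoots that lose its band. Assuming Cas9, order:

- A wild-type primer ending three or four bases past the cut (3 bp upstream of the PAM), with a partner giving 200 to 300 bp.
- A flanking pair giving about 600 bp, for checking DNA quality and sequencing.

Check that they match both parental alleles, since poplar is very heterozygous, and avoid paralogues. Then:

1. Extract a young leaf punch per labelled shoot using CTAB with 2% PVP, and dilute to about 10 ng/µl.
2. Set up 20 µl reactions with 1 µl DNA, 0.2 µM primers, 0.2 mM dNTPs and 0.5 U plain Taq in buffer containing magnesium.
3. Run 95°C for 3 minutes, then 30 cycles of 95°C for 30 seconds, annealing for 30 and 72°C for 45. First try annealing at 55 to 68°C, choosing where the parent amplifies but last year's mutants don't, provided they lack an intact site. Include a one-base indel if you have one.
4. Run both PCRs on every shoot, including parent, mutant and water controls, and load on 2% agarose.

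If the mutants amplify wherever the parent does, use magnesium-free buffer and titrate MgCl₂ from 0.75 to 1.5 mM, in 0.05 mM steps up to 1.0. Low magnesium discourages mismatched priming, but the window is narrow and results vary between labs, so check that the parent still amplifies reliably.

Sequence ten giving only the flanking band, using a second leaf because shoots can be chimeric. If both reactions fail, dilute the DNA tenfold and repeat. One-base edits can still amplify, so if candidates are scarce, sequence the faint positives too.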